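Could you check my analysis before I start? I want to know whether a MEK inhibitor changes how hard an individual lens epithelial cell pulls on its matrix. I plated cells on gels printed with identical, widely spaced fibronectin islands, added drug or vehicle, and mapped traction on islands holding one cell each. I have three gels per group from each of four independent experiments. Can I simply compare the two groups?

A straight comparison of drug and vehicle can mislead in epithelial sheets. Control traction may fall steeply between about 80% coverage and closure while treated cells hold steady, reversing the apparent effect, so sheets call for testing both states. Your islands each hold one cell, however, and no sheet ever closes.

Go ahead as planned. Average root mean square traction by gel, then by experiment. Calculate ln(T_drug / T_vehicle) for each experiment and report the mean with its confidence interval. State that the result applies to isolated cells.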